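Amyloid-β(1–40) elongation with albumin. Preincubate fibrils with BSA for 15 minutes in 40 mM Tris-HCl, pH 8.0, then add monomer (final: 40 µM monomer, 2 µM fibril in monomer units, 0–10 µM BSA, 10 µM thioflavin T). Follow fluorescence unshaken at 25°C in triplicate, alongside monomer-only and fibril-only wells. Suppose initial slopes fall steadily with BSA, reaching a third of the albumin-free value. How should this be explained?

What I am watching is thioflavin T becoming fluorescent as it binds new fibril, so the slope depends on both growth and brightness per unit of fibril. Could albumin lower it with growth unchanged? BSA does bind the dye, but the resulting fluorescence is a steady offset that leaves the slope alone. Dye depletion would have to remove at least two thirds of the 10 µM dye using 10 µM BSA, which for one site requires a dissociation constant of roughly 2 µM or tighter. Albumin binds this dye considerably more weakly, so I expect only a modest contribution. Adding BSA to finished fibrils and dye would confirm that the signal does not immediately fall by anything like two thirds.

I also wonder whether the dye itself hinders monomer addition. It is present at the same modest concentration in every well, and any effect there is usually small. If albumin withdrew some inhibitory dye, growth would speed up, which is the wrong direction to explain this trend.

Next I ask whether albumin simply takes monomer away. Even tight one-to-one binding would leave 30 of the 40 µM free, lowering the rate by at most about a quarter. Reaching a third would require each albumin to hold nearly three peptides, whereas its binding to monomer is weak. Growing ends, by contrast, are scarce: 2 µM of peptide in fibrils hundreds to thousands of subunits long gives roughly nanomolar ends, so albumin is in great excess over them. With seeded, unshaken wells and flat monomer-only controls, the initial slope should mainly report addition at those ends.

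I would therefore explain this as real, dose-dependent inhibition of elongation, most likely because BSA binds the fibrils at or near their growing ends and obstructs monomer addition. Monomer sequestration can be only a minor part, although the slopes alone do not locate the precise binding site.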